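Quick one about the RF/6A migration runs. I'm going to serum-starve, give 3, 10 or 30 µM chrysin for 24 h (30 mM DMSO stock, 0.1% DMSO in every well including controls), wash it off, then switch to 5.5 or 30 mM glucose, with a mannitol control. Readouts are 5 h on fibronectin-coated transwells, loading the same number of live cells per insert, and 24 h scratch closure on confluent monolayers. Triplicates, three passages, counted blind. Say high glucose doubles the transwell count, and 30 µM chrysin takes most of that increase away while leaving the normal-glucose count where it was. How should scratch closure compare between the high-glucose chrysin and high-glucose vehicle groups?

Toxicity is the first possible explanation to weigh. Taking the normal-glucose transwell count as 100, high glucose gives 200, and chrysin brings that to perhaps 120. General damage would have to disable roughly 40% of the migrating cells, which should also lower the normal-glucose count towards 60. That count stays at 100, and equal numbers of live cells were loaded. Damage confined to high glucose is conceivable, but a return to near baseline fits suppression of the glucose response more simply.

Timing comes next, because the scratch runs nearly five times longer after washout. Free chrysin should leave the cells quickly, yet the transwell result already shows an effect that outlasts its removal. Recovery during the scratch could narrow the gap, but distance lost early would remain unless the treated cells later moved faster than controls. At a rough 10 µm/h per edge, 24 h closes about 500 µm, so a narrow wound could shut completely and hide a difference. An image at 8 to 12 h covers that possibility.

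Proliferation can also contribute, with perhaps one division at most in 24 h and less after starvation and at confluence. Chrysin is more likely to restrain division than promote it, so this would not reverse the direction.

The high-glucose chrysin group should therefore close less of the scratch than the high-glucose vehicle group, with 30 µM moving closure towards the normal-glucose level and lower doses probably doing less. The proportional difference need not match the transwell result and may well be smaller.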